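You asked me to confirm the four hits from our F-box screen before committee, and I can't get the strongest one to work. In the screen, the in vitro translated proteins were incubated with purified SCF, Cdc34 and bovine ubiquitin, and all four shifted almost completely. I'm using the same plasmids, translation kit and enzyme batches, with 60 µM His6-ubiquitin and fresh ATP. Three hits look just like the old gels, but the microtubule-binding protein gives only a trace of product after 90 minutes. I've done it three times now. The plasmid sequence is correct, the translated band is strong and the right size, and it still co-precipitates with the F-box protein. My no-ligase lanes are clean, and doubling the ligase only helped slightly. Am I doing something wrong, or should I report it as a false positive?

Don't call it a false positive yet. My best bet is the His6-ubiquitin, since the screen used untagged bovine ubiquitin. The tag can strongly hinder one substrate while sparing others of the same ligase, so your three working hits don't rule it out.

1. Compare untagged and His6-ubiquitin at 60 µM for 0, 30 and 90 minutes, using one translation and a working hit as a control. Untagged human ubiquitin is identical to bovine, so either will do.
2. If untagged rescues it, confirm all four that way. Dialysing the His6 stock will show whether its buffer was responsible.
3. If both fail, suspect missing phosphorylation, which many F-box substrates need, and check the screen notes for added kinase or phosphatase inhibitors.

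If you can't run this before committee, report that it binds and shows weak ligase-dependent modification with His6-ubiquitin, with the untagged retest pending.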